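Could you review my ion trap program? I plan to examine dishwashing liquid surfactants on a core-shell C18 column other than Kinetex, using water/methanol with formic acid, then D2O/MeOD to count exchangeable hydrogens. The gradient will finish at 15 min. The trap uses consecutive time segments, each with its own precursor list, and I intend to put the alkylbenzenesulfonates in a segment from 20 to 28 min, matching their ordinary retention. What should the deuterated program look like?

Segmented spectra arise only when a compound reaches the source while its precursor is on the active list. Changing solvents can break that coincidence. With Kinetex C18 EVO and 0.1% formic acid, anionic surfactants with long tails can leave the methanol hold up to about 10 min sooner in D2O/MeOD, crowding into narrow peaks near the end of the ramp. Your segment could open after they have gone. Whether your column does the same is unsettled, so begin with standards.

Inject dodecylbenzenesulfonate and a strongly retained neutral compound in each eluent, using full scan without segments and a long hold. Extract their predicted masses over the entire run. The sulfonate stays at m/z 325.2 in negative mode, because ionization removes its only deuterium.

If it comes forward, try a single late segment from 13 min to beyond 28 min containing all the late precursors, and inspect 15 to 18 min first. Those limits are provisional. Set the final ones from your standards, and use the same span when pairing peaks.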